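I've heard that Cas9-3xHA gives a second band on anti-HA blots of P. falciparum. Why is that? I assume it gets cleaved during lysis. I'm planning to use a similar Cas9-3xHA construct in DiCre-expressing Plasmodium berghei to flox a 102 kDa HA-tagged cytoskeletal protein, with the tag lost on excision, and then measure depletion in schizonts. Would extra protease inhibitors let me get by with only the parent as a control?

The extra band is real, but its origin is unsettled. P. falciparum edited with pDC2-type plasmids can keep expressing Cas9-3xHA after selection ends, for reasons unknown. Schizonts then give bands at about 168 and 95 kDa, even with no other HA-tagged protein present. The upper matches full-length Cas9. The lower may be a breakdown product, or it may be made as a shorter protein, so you can't depend on inhibitors to remove it.

The parent lacks both bands, which makes them look specific and can make a successful knockout seem incomplete. The smaller band's size isn't established for other species or constructs, so you'll need to locate it in yours.

Start with the plasmid map. If the design is open, use untagged Cas9 or put a different epitope on your target. The parent is then enough. If both proteins must carry HA, proceed as follows.

1. Prepare a P. berghei line whose only HA-tagged protein is that same Cas9.

2. Treat your edited parasites with rapamycin or DMSO, and confirm excision by PCR.

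3. Load schizonts from both treatments beside the parent and the Cas9 control.

4. Image the whole membrane, confirm the 168 kDa band in the Cas9 control, and note where any smaller band runs.

5. Look for a band in the DMSO sample that is absent from both controls and disappears after excision. That is your target, whereas Cas9 bands will remain after rapamycin.

6. Check how well it is separated. If it overlaps a Cas9 band, try a longer run first, then an antibody against the target or another tag. If it stands clear, measure that band alone, normalise it to a loading control, and report the rapamycin-to-DMSO ratio as the fraction remaining.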